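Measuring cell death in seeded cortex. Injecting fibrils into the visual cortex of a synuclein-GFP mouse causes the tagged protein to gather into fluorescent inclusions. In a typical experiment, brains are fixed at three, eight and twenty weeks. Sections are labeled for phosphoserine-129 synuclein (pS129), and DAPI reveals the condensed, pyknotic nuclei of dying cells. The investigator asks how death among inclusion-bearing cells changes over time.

GFP morphology decides what counts as an inclusion, and pS129 is annotated afterwards. Mark intense, compact or flame-shaped deposits, using unseeded transgenics to set cutoffs, and calculate the pyknotic proportion of their host cells. Insisting on pS129 lowers this proportion, since the occasional unstained inclusion frequently belongs to a dying cell. The size of this effect is uncertain and should be measured by tabulating both classes.

Separate hosts with GFAP and NeuN at every time point. Astrocytes long outlive inclusion-bearing neurons and can hold most late inclusions, so pooled death may decline while neurons keep dying.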